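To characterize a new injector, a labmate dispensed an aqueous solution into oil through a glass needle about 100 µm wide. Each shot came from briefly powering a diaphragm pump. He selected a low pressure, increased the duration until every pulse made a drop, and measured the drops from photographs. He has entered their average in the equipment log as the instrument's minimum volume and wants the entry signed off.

The entry gives the minimum at that pressure only. The instrument can probably deliver about half as much at its highest pressure with very brief pulses.

Nothing emerges until pressure passes 2γ/R, twice the interfacial tension divided by the meniscus radius. The pump starts from rest on every shot. The likely consequence is that a low setting crosses this threshold erratically, and the extra time needed for dependable firing lets out extra liquid.

Ask him to repeat the work with the bare needle at maximum pressure, beginning at 10 ms. He should collect replicate drops, calculate their volumes from diameter as πd³/6, and step down by 1–2 ms until ejection falters or variability climbs sharply. The shortest stable pulse, checked on new drops, defines the minimum. A standard deviation near 15% would be ordinary.

This pattern has not been established across many devices, so his own photographs should decide the entry. He can keep the gentle setting for larger doses, where its timing is more forgiving.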